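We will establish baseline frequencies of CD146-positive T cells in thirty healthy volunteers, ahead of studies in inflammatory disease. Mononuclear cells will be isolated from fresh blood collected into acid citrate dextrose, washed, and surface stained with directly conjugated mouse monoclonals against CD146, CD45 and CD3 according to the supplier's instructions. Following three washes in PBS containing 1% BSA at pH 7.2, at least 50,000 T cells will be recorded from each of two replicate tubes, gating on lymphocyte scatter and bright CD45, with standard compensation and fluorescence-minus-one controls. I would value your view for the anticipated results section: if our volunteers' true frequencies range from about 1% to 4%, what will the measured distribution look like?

Your lowest donors should yield about 500 positive events per tube and your highest about 2,000, giving counting errors of roughly 0.04–0.09 percentage points.

Nonspecific antibody binding could add to those counts, particularly on dead cells, and fluorescence-minus-one controls won't reveal it. To distort the range appreciably, it would need to contribute around half a percentage point. Fresh preparations are highly viable, however, and your scatter, CD45 and CD3 gates remove most dead cells and Fc receptor-rich monocytes. If roughly 1% of gated cells were dead and a tenth stained falsely, you would gain only 0.1 point. A viability dye will matter more for patient samples, so consider including it from the outset.

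Handling could also lose signal or cells selectively, but I see little opportunity. Citrate's acidity and calcium chelation are washed away before staining, PBS at pH 7.2 is gentle, and BSA reduces sticking to tubes. Separation and washing lose cells, but should not appreciably favour this subset or strip bound antibody.

You should measure a distribution close to the true one, spanning about 1% to 4%, probably centred around 2–3%, with at most a slight upward offset. Duplicates should generally agree within a few tenths of a point, so most of the spread will reflect real differences between volunteers.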